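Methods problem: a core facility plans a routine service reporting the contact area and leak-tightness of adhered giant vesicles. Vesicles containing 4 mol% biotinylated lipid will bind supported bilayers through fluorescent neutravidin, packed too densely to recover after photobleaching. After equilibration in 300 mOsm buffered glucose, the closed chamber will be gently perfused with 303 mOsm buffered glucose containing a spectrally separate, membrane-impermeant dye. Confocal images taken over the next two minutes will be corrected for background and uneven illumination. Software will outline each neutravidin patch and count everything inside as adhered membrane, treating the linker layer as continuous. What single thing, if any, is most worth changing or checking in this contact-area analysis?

Your outline records where neutravidin is concentrated. Because that layer is immobile, it could look much the same after the vesicle membrane had lifted away, so the issue is whether your perfusion could cause detachment inside or at the edge of a patch.

The most serious candidate is blistering. A hyperosmotic step can drive water from a vesicle into a tightly sealed contact faster than it drains, opening pockets that your software would count as adhered. Dye exclusion would not rule this out, since a sealed pocket would also be dark. However, your step is only 3 mOsm in 300, so the vesicle reaches balance after losing about 1% of its volume, mostly through the free surface facing the new solution. Taking a typical water permeability of 30 micrometres per second, the initial flux corresponds to less than 2 nanometres of water per second, and for a vesicle of 10 micrometres radius it decays in roughly 20 seconds. Even that full flux directed into the contact would supply only a few tens of nanometres. The real amount should be far smaller, because the gap already contains 300 mOsm solution and about 1% dilution cancels a driving force of this size. That leaves very little water to build resolvable pockets.

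Peeling at the rim could also leave a fluorescent footprint, but gentle flow is unlikely to detach a dense array of biotin bonds, and slight deflation lowers tension and favours spreading. A burst vesicle could leave a patch too, but your second channel would show the loss of its dark lumen. Conversely, uneven illumination could shift the apparent boundary by dimming real contact, and you already correct for that. The lack of bleaching recovery is consistent with a packed layer and gives no reason by itself to suspect holes.

Under these conditions, the risk of counting an appreciable detached area as adhered is small. You can run the contact-area analysis as planned.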